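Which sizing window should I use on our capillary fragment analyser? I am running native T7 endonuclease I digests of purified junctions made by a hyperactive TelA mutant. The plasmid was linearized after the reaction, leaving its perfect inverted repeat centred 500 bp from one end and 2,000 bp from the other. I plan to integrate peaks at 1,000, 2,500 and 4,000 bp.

Cover roughly 300 to 5,000 bp, and expect the main peaks at 500 and 2,000 bp. Even short digests split these junctions largely into separate arms, as though every strand were cut. Your three peaks represent two-arm products, so integrating only those would probably miss most of the signal. Introducing central asymmetry does not reliably prevent this. The evidence comes from one lab's gels, so verify that the arm peaks are absent from both untreated junction and nuclease-treated linear substrate before assigning them to junction cleavage.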